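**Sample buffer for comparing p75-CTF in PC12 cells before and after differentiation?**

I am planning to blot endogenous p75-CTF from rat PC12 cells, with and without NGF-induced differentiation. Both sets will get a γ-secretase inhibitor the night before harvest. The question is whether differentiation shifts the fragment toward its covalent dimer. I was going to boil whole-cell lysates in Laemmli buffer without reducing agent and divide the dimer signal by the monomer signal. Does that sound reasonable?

**Best answer**

The detail that catches my eye is that you will divide by a p75-CTF monomer band from completely unreduced lysate. Under those conditions the fragment can smear badly, and the monomer can look faint without necessarily being scarce in the cells. A sample buffer containing 1% β-mercaptoethanol appears to get rid of the smear and still leave the Cys257 dimer.

Carry on as planned if your bands are crisp. Otherwise, take a lysate that contains dimer and make two matching aliquots, at 0% and 1% final. Boil them for the same time and put them on one gel, leaving a gap so diffusing reductant doesn't reach the control. The smear should fade while the band around 50 kDa holds.

Will it definitely work? For endogenous PC12 protein in your buffer, it is only worth a try. You can trust a successful paired test to show that the condition is usable, though it won't give true cellular proportions. If yours succeeds, use one identical 1% preparation for both sets and quote the final concentration with your relative ratios.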